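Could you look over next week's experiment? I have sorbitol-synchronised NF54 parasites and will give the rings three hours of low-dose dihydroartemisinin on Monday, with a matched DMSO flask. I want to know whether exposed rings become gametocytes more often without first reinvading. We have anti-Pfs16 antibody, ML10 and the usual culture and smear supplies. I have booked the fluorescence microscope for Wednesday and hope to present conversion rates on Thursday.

Allow until at least Friday, because your answer depends on seeing gametocytes develop. Wednesday's Pfs16-positive fraction can rise after a ring-stage DHA pulse even when no extra gametocytes can later be found.

On Monday, wash out the drug and add N-acetylglucosamine to both flasks to prevent multiplication. Keep unblocked portions to verify that most parasites survive your dose. On Tuesday, before any schizonts burst, count total parasitaemia in each flask. On Wednesday, stain aliquots held with ML10 and record the result as marker positivity.

On Friday, make Giemsa smears and count plainly D-shaped or elongated gametocytes per red cell, leaving out uncertain round cells. Percentage conversion is 100 × Friday's gametocytaemia / Tuesday's parasitaemia. Show the gametocytaemia too, since a drop in Tuesday's count can lift the rate. Smear both flasks again later in case DHA slowed development.

Finally, divide treated by DMSO values for each readout. The mismatch is not well characterised, so see whether it occurs in your hands. If the stain alone goes up, present increased conversion as unconfirmed.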